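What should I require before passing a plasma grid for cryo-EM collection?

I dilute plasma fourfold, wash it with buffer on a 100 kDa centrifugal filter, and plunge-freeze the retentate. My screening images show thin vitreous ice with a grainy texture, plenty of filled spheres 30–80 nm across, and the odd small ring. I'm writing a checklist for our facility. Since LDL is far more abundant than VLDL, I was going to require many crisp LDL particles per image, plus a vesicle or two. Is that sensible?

That checklist would reject good grids. Yours sound like a pass.

Abundance doesn't guarantee visibility, because an image superimposes everything in the ice. Your filter retains immunoglobulins and fibrinogen, and even with washing it removes albumin incompletely. Those proteins make the grain, which obscures LDL while the larger VLDL still shows. I would use these criteria:

1. Require thin vitreous ice and discernible VLDL, meaning filled 30–80 nm spheres without a bilayer.
2. Accept granularity as normal.
3. Record 18–25 nm candidates as putative LDL, but don't require them.
4. Don't require vesicles either, since you should expect only occasional ones of around 50 nm.
5. Set frequency thresholds and image numbers from your own pilot counts.

For clearer VLDL and vesicles, use a 35 nm size exclusion column. It clears the background but also depletes LDL and HDL, so LDL sizing needs NMR or a separate isolation, such as density ultracentrifugation.

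The evidence for masking is qualitative. You can check it by imaging equal amounts of purified LDL in buffer and spiked into your retentate.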